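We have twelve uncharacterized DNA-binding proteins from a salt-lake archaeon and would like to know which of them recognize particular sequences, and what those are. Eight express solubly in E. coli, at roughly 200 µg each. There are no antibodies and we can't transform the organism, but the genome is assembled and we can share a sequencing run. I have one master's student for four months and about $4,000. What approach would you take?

I'd use DAP-seq, in which each tagged, bead-bound protein pulls its preferred fragments out of a genomic library. It needs no antibodies or genetics, and gives both motifs and candidate targets.

1. In month one, shear genomic DNA to about 200 bp, ligate adapters, and pilot two proteins plus a known bacterial repressor with its own genome. Salt is the main risk, since many haloarchaeal proteins need molar KCl to fold, even if soluble without it. Compare 0.15, 1 and 3 M, including in the washes.
2. In month two, run all eight in duplicate at the best two concentrations, using about 1 µg protein and 100 ng library each. His-tag capture tolerates high salt. Include input and beads-only controls, and desalt before indexing PCR.
3. In month three, collect about two million reads per sample and analyze them with MACS and MEME, using a GC-matched background.
4. In month four, test motifs against mutated versions by fluorescence anisotropy, which works in high salt.

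Allow roughly $1,500 for libraries and beads, $1,000 for sequencing and $800 for validation, keeping the rest for repeats.

A blank result could mean a missing ligand or partner, so don't call it nonspecific. If peaks are too few to define a motif, use three or four rounds of SELEX. Time permitting, refold the four insoluble proteins from urea into 2 to 3 M KCl.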